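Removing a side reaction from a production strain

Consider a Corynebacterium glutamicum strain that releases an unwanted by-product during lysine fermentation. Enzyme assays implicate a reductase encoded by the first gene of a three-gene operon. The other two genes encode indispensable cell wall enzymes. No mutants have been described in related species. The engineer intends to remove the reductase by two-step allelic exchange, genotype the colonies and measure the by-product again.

The two essential genes behind the target govern the design. Their expression may depend on promoters or stabilizing RNA within the reductase gene. An in-frame deletion can remove these features, in which case counterselection returns only wild type and the reductase falsely appears essential.

With no precedent available, build two alleles from the same homology arms. One is the in-frame deletion. The other substitutes a resistance cassette whose own promoter reads toward the cell wall genes, with no intervening terminator. Both must retain the next ribosome-binding site and start codon. Counterselect the marked version on its antibiotic, and test all candidates for loss of the plasmid and the intact gene.

Prefer the unmarked strain if it is recoverable and its downstream transcripts are normal. Otherwise use the marked strain and retain the cassette, whose promoter may be keeping it alive. Support for this design comes from a single Pseudomonas locus, and the mechanism is inferred. Measure downstream RNA, and confirm that supplying the reductase alone restores the by-product.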